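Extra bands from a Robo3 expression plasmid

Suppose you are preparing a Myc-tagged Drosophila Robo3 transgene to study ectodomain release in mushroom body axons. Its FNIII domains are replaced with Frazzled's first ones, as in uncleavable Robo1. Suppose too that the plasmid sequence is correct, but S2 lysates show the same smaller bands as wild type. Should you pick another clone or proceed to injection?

Recloning will not help. This replacement leaves Robo3's cleavage pattern as it was in culture and wipes out detectable RPTP69d binding. RPTP69d also stops lifting its surface level, and the best bet is that lost binding is to blame.

As a first try, locate the cut by mass spectrometry and mutate a few neighbouring residues. Test against wild type, plus and minus RPTP69d, using medium and lysate blots, co-immunoprecipitation and surface biotinylation. Shelve the chimera, and inject only a version with lower shedding, intact binding and a normal surface response.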